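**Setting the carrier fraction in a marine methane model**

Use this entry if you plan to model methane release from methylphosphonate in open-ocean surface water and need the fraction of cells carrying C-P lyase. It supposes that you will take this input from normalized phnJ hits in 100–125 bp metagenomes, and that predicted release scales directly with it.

**Problem:** Predicted release can shift about tenfold with the gene chosen. In much surface seawater, phnJ exceeds its required partner phnI by that factor despite curated references. Which reflects true prevalence remains open.

**Action:** Tally phnI, phnJ and phnM. Correct each for length and copies per carrier, then divide by mean housekeeping hits per unit length. Compare their levels, taxonomic assignments and patterns across stations.

**Decision:** Enter one carrier fraction where the genes concur. Elsewhere, run the model once per gene and present all three outputs without choosing among them.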